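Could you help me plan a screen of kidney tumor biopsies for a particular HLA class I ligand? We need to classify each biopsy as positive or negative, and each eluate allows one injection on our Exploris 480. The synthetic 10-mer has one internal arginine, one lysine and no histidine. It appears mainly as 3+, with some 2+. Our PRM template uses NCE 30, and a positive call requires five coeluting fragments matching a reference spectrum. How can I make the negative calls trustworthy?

Most people would first run a dilution series at NCE 30, perhaps easing down to 22 or 24. That could leave you calling biopsies negative because the instrument destroyed the fragments you needed.

Your peptide has two basic residues, counting Arg, Lys and His but not the N-terminal amine. The 3+ ion therefore has a proton with no basic side chain to hold it, which probably lets the backbone break very easily. Expect that its best energy may be in the mid-teens, about half the default, even if the 2+ prefers around ten units more. Do not raise that estimate for your five-fragment rule. Several specific fragments can already be abundant there, even with precursor left over.

The evidence for the size of that gap is thin, so measure it before using any tissue:

1. Infuse the synthetic peptide, with no other precursor in its isolation windows.
2. For both charge states, sweep NCE from 4 to 42 in steps of 2, taking five scans per setting in random order.
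3. Retain fragments of at least three residues and discard precursor-derived ions.
4. Average the replicates and rank the fragments at each energy. Choose the energy where the fifth-ranked fragment has the highest absolute intensity.
5. Check that the signal drops on both sides. Divide that intensity by the fifth-ranked intensity at NCE 30. A ratio of at least 1.5, with p below 0.05 in a one-sided Welch's test, is a clear benefit.
6. Confirm the dominant charge by LC-MS and record your reference spectrum at the chosen energy.

Now run the dilution series in a comparable matrix to establish the detection limit. Acquire the biopsies with the same settings and a heavy internal standard, and report negatives as not detected at that limit. Repeat the sweep if you change instruments.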